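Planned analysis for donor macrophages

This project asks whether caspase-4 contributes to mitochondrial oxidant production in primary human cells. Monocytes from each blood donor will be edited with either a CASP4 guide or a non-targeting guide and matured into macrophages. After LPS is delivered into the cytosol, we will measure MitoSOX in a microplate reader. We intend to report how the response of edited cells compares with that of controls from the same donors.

Caspase-4 activates gasdermin D, so control cells are expected to rupture more often than edited cells. Their wells will then contain fewer contributing cells, and an unadjusted comparison could make caspase-4 appear dispensable. Losing about half the controls would cancel a twofold effect. We will therefore use glycine, which restrains lysis without closing gasdermin pores.

1. Each donor will supply eight conditions, crossing guide, stimulation and glycine, plus wells for total lysis.
2. Glycine arms will receive 5 mM from one hour before stimulation until reading ends. Replacement media, dye and washes will all contain it.
3. At six hours, before staining, we will measure supernatant lactate dehydrogenase (LDH). Percent release will be 100 × (sample − unstimulated)/(fully lysed − unstimulated). SYTOX uptake is unsuitable because open pores admit it.
4. **The fluorescence comparison will be accepted only if glycine brings control LDH release near the edited level.** Otherwise we will repeat with an earlier endpoint or a milder stimulus. The approach has only limited support, from mouse cells, so we will confirm protection for every donor.
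5. We will incubate with 2 µM MitoSOX at 37°C for 30 minutes, rinse gently, and record 510/580 nm fluorescence in imaging buffer.
6. After removing blanks, we will express each value relative to unstimulated cells of the same donor, guide and glycine condition. A two-way ANOVA, matched by donor, will test the guide-by-glycine interaction.
7. Quality checks will require similar cell counts, resting fluorescence unaffected by glycine, and a smaller response after a one-hour pretreatment with 20 µM MitoTEMPO. We will inspect images for nuclear staining, as protected cells may still leak and lose mitochondrial potential.

If glycine exposes a higher control signal, we will report support for a caspase-4 contribution obscured by lysis. If signals agree when LDH agrees, a large contribution at that time is less likely. The design cannot correct apoptotic or detachment losses, or establish whether mitochondria are damaged directly.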